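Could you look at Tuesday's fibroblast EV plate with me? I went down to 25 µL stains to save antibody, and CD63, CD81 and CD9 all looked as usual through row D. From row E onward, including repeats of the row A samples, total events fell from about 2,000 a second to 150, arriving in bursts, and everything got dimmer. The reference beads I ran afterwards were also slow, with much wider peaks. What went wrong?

This looks like a fluidics fault starting at row E, most likely air drawn in from the small wells, or else a partial clog. The reference beads were affected too and rows A to D were fine, so the staining itself worked.

Check whether the programmed draw plus dead volume exceeded what was in each well. If you ran the 25 µL undiluted, the probe could easily have pulled air, and trapped bubbles cause bursts, dim signals and wide peaks. Look for empty wells, and check the sheath level and filter while you are there. The time plots around the end of row D will show when it began.

Run the debubble or prime cycle two or three times, then rerun the beads. Recovery points to air. If they stay slow, treat it as a clog: backflush, run the manufacturer's cleaner or 10% bleach for about ten minutes, and rinse thoroughly with filtered water. If bead rate and peak width still don't recover, clean or replace the probe and call service.

Keep rows A to D if their time traces are steady, and repeat everything from E onward. You can still stain in 25 µL, but top up to 150 to 200 µL with filtered buffer before acquiring, leave a margin above the dead volume, and put a bead well after each row.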